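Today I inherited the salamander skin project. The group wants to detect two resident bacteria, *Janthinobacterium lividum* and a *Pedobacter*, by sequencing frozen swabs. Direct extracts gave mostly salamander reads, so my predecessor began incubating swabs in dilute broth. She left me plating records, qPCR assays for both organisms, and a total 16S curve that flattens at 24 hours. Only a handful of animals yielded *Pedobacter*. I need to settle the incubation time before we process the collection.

A curve like hers arises by adding together the 16S copies of everything in the tube. The most numerous bacteria determine its shape, and when they stop, it flattens. An organism making up a thousandth of the total could still increase tenfold without my noticing. So 24 hours tells me little about either target. I need a curve for each, from swabs known to carry it.

First I will use the plating records to choose positives and negatives for both organisms. I won't drop either because its isolates prefer another medium, since growth among swab material and other bacteria may be different.

Each swab gets its own culture under our intended conditions, with enough broth for repeated sampling. I will pellet 1 mL at the start and every twelve hours through 72, continuing if a target is still climbing. That schedule is a guess, as I have no timings for these species here.

Next I will run both specific assays and 16S with equal DNA in each reaction. That measures share of total DNA, which is what matters for sequencing. Copies per milliliter would require corrections for dilution and yield.

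The plots must be split by species and plating result. With so few *Pedobacter* carriers, a median across all animals would mostly track the negatives. I will take the time when both positive curves are jointly highest, provided they separate from background. If one never rises, it needs different conditions or direct testing.

Then I will sequence the chosen pellets with their starting samples to verify the gain. Coverage is assigned bases divided by genome size, and I won't call genes absent where it is low. Each organism needs its own detection cutoff, checked on swabs I did not use to set it. My report must also explain that proportions after incubation do not represent those on the skin.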